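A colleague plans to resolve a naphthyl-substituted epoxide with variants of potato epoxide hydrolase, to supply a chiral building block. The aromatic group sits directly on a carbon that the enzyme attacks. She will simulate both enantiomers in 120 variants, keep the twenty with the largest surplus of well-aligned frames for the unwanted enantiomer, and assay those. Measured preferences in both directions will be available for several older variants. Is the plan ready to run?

A hasty shortlist could omit her best variants. Counting near-attack frames gets the enantiomer wrong about half the time for limonene epoxide hydrolase with cis-stilbene oxide, despite added sampling. That isn't established for her enzyme, but the naphthyl group warrants checking.

She should simulate the older variants on her substrate, requiring both preferences recovered and better accuracy than always naming the commoner one. If the protocol passes, she can filter. Otherwise she should drop nobody's designs on those scores and select by measured selectivity.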